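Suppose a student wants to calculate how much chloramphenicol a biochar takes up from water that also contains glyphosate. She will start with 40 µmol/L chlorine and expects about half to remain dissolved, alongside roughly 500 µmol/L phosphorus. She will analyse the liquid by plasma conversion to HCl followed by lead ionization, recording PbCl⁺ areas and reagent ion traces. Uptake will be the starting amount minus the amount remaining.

**1. Can she correct the areas by the fraction of reagent ions remaining?**

She should not. At this glyphosate level, expect those ions to lose nearly a third at the apex and the area only about a tenth. Scaling would turn a true 20 µmol/L into about 26, making uptake look like 14 instead of 20.

**2. What should she measure?**

She should inject the liquid and clean solvent, each with and without 20 µmol/L added chlorine. She subtracts each unspiked area from its spiked partner, so existing chlorine cannot mask suppression, then divides the matrix difference by the solvent difference.

**3. Must she explain the gap before calculating uptake?**

No. PbH₂PO₄⁺ might still ionize HCl, or chlorine impurity and comparing an apex with an area might account for it. Spiking is workable either way, although it isn't proven more accurate. If her ratio differs from one beyond tolerance, she should use standard addition, subtract a blank of biochar and glyphosate without chloramphenicol, and calculate uptake from that concentration.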